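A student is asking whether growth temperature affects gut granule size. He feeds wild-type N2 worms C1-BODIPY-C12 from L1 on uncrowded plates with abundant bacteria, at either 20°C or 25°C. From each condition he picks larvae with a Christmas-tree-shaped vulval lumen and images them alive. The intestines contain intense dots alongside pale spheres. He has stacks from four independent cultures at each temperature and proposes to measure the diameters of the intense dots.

**Question 1. Is he measuring the right objects?**

Yes. The identity of the brightest structures depends on developmental stage. Had he been imaging newly formed daf-2 dauers, they would be predominantly lipid droplets, and he would test that assignment against a matched mutant without gut granules, such as glo-4. Growth at 25°C with dye from L1 resembles that preparation, but the vulval shape identifies his animals as mid-L4. In these late non-dauer larvae, the ordinary interpretation holds: intense dots are gut granules, and lipid droplets are only weakly labelled. He can proceed as proposed.

**Question 2. How should he obtain the diameters?**

He should first confirm that the stacks share the same optical settings and that the dots are not saturated, since saturation distorts size estimates. With the temperature labels hidden, he should select an equivalent stretch of intestine in each larva and subtract the background. Next, he should detect the intense dots using one rule for all images, leaving out the pale spheres. For each dot, he should find its sharpest plane, draw an intensity profile through the centre, and record the full width at half maximum. Overlapping dots should be excluded consistently, and any near the resolution limit should be flagged, because their width largely reflects the optics.

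**Question 3. How should he compare and describe the groups?**

He should take the median diameter for each worm, average those values within each culture, and compare the four culture values at each temperature. He should then report the difference with a confidence interval. Picking by anatomy was sensible, because worms develop faster at 25°C and equal clock times would give different stages. His report can describe the objects as gut granules labelled by fed C1-BODIPY-C12 in live mid-L4 larvae.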